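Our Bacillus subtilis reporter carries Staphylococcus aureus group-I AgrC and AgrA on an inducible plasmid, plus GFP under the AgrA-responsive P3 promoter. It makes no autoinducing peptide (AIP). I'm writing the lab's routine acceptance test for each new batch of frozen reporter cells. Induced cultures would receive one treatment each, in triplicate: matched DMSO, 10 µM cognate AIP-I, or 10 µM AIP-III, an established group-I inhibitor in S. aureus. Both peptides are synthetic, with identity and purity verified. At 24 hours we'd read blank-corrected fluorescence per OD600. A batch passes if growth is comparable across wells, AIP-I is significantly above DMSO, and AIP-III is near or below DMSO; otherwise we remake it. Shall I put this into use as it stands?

I need this test to pass good cells and fail bad ones, so I'll start with the peptide entering the well. Identity and purity are verified, DMSO is matched, and the cells make no competing AIP. Over 24 hours the thiolactone could open or Bacillus proteases could destroy it. However, 10 µM is far above the nanomolar range where AgrC responds, and GFP made early should largely persist. A lost signal would also show up plainly in the AIP-I wells. The growth criterion covers toxicity and distorted OD normalisation.

Next the peptide binds AgrC. AIP-I should turn on the kinase, phosphorylate AgrA and drive P3, so that arm exercises the whole reporter. AIP-III is added alone, so it has no agonist to block. That arm asks only whether AIP-III itself activates the receptor, and my rule assumes that in good cells it won't.

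Do I know that? Its reputation comes from S. aureus, where it competes with AIP-I at native receptor levels. A ligand that occupies the receptor but activates it feebly would look like an inhibitor there. Here AgrC and AgrA are induced from a plasmid, the kinase sits in a different membrane, and the dose is probably saturating. Any slight activity could be amplified by abundant AgrA and then accumulate as GFP for a day, against a baseline with no AIP at all. AIP-III could therefore read well above DMSO in cells that are exactly as constructed.

I haven't established that it does, but nothing in the design excludes it. If it happens, it will be a property of the reporter, so I would reject every batch and each remake would fail in the same way. Adding AIP-I to those wells would test antagonism, but that would be another criterion with no established expectation in this host. What I lack is the response of a good batch, and one small experiment supplies it.

I won't adopt the rule yet. I'll first run these same three treatments on a few independent fresh cultures of the sequence-verified reporter. Then I'll set the acceptance ranges from those responses, keeping "AIP-III near or below DMSO" only if the verified cells actually behave that way.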